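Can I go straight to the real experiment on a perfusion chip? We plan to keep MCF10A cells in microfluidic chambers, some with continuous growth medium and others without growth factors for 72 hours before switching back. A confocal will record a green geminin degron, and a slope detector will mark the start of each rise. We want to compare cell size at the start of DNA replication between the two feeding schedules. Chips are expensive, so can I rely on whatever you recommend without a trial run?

Above all, end a movie with EdU labelling, so that you can see when synthesis becomes detectable relative to the reporter. The rise marks APC/C-Cdh1 inactivation. In cycling cells, that is roughly when replication starts, but in MCF10A's first cycle after starvation, median EdU becomes detectable about an hour later. Using the rise for both groups could mean comparing sizes at different stages.

1. Record both feeding schedules in parallel with the same detector settings.
2. While the refed cells are entering S phase, perfuse 10 μM EdU for 15 minutes.
3. Fix, stain and link every nucleus to its trace.
4. Bin cells by time since onset, aiming for more than 50 per bin, and plot median EdU for each schedule.
5. Use one criterion to decide where each curve clearly exceeds background, and see whether replicates agree.

Without a trial run, you can rely on onset as a marker of APC/C-Cdh1 inactivation, and as an approximate start of synthesis in the continuously fed chambers. You cannot rely on the hour. It is a rough population value from limited evidence, for Geminin(1-110)-mCherry after 48 hours of starvation. Your construct and starvation time differ, and your detector may call onset differently too.

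If both EdU curves rise at onset, no correction is needed. If the refed curve lags, the first thing to try is adding your measured lag to that group's onset times. This gives only a population estimate of when synthesis becomes detectable. Nor can you assume that EdU-negative cells just past onset are in G1. Replication might start late, or start on time but too slowly, or in too few cells, to move the median.

If you cannot spare chips for the check, go ahead and report your measurement as cell size at APC/C-Cdh1 inactivation.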